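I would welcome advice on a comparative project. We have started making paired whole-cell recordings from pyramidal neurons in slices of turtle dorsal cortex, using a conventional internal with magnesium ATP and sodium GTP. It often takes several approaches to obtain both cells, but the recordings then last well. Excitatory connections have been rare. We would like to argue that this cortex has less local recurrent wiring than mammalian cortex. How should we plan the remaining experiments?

First establish whether the rarity depends on how you record. Each approach releases internal solution, and its ATP and GTP may suppress synapses before you test them. In rat CA3, clean recordings can give 1% or less where roughly 4–5% is detectable by other means. The mechanism is unproven and the effect may not extend to turtles, so do not borrow a correction factor.

Assign separate slices alternately to your present solution and one lacking both nucleotides. Match animal age, bath temperature, cortical area and distance between cells. Reduce pressure and repeat approaches in both groups, and follow response amplitudes for rundown. Budget about 500 directions per group to distinguish 1% from 4%, and more for a smaller gap.

Work out the connected fraction for each group and their ratio, using intervals that account for clustering within turtles. Also reconstruct filled pairs, because frequent contacts between unresponsive cells would make slicing damage a less likely explanation.

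If omitting nucleotides raises the rate, your present figure understates connectivity. If both rates stay low with narrow intervals, your argument is stronger. Check which solutions produced your mammalian reference values, too.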